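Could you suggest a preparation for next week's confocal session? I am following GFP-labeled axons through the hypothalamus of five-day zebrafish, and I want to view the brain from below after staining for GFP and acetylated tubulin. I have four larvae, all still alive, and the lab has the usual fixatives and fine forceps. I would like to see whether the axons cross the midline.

Paraformaldehyde fixation followed by hand dissection is the standard route, and its weakness is speed, at roughly five minutes per brain. That matters with large batches, which are better fixed in trichloroacetic acid and loosened with collagenase so that swirling frees the brains. You have four larvae, however, which means about twenty minutes of dissection. Piloting a digestion would cost more time and specimens than it saved. Anesthetize them, fix in 4% paraformaldehyde, wash, and dissect out the brains. Then permeabilize and stain as usual, and mount with the hypothalamus facing the coverslip.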